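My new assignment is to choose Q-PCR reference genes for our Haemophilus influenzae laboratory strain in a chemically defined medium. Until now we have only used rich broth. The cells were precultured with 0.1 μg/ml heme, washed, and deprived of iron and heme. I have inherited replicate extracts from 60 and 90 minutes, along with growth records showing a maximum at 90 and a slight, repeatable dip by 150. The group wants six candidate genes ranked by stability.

A quick ranking could blame the genes for scatter caused by the cultures. When this species runs low on heme, RNA yields may become unreliable while cell numbers still look their best. The dip therefore makes me question the extracts taken before it, and I cannot assume that a slight dip means slight noise. Nor can I simply retreat to 60 minutes, because it is not known how soon the damage starts.

My first job is the preculture. I will try 0.1, 1 and 2 μg/ml heme, repeat the deprivation, and follow colony counts at half-hour intervals for at least 150 minutes. About 2 is the usual remedy for a sensitive strain, but that figure comes from rich broth and needs checking in our medium.

At both sampling times, I want separate cultures to agree in total RNA and transcript yield. I also want hitA induced by deprivation and repressed by resupply, to show that the cells still experience starvation. I will rank the candidates on new extracts from the least supplemented preculture that achieves this and removes the dip.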